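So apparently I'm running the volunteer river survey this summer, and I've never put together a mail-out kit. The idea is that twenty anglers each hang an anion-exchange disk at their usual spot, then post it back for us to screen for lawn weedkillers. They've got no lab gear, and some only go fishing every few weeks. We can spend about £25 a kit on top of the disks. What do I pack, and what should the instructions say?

Cover each preconditioned disk with a 0.2 µm polyethersulfone membrane, soaked overnight in methanol and rinsed. Bare Empore disks can start breaking up after about a week in fast water, so they only suit anglers returning within four days.

Pack it in its holder, sealed wet in a leakproof tub, plus a mesh guard, cord, weight, cable ties, gloves, zip bag, record card and prepaid return box. Add field blanks to four kits.

The instructions should say:

1. Keep the kit refrigerated. Wear gloves, leave the membrane on, and never touch it or let it dry.
2. From a safe bank, tether it in gentle flow, off the bottom and deep enough for falling summer levels.
3. Record the date, time and location, and text us a photo.
4. Collect after one to two weeks, noting the date and any damage or stranding.
5. Seal it in the tub with a little river water, refrigerate, and post Monday to Wednesday. Wash your hands.

Trial one kit on an angler before packing the rest, and allow up to four weeks if it survives that long. Report detections only, since uptake can start levelling off within a week.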